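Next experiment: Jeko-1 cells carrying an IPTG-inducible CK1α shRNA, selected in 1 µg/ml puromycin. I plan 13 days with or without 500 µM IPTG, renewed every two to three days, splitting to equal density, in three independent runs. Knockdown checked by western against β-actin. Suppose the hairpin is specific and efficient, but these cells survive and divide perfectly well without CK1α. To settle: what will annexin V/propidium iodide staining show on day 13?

Annexin V marks cells that have exposed phosphatidylserine, and propidium iodide marks those that have lost membrane integrity. If these cells do not need CK1α and the hairpin hits nothing else, knockdown gives them no reason to enter either population.

Only the induced arm receives IPTG, so could thirteen days of exposure cause death or arrest by itself? That would require a substantial effect on mammalian cells at 500 µM. IPTG is an essentially non-metabolised sugar analogue whose target here is the introduced bacterial lac repressor, and this dose is within the usual, well-tolerated range for such systems. It adds roughly 0.5 mOsm to a medium of about 300 mOsm, and replacing the medium restores the concentration without building it up. There is no good reason to expect it to shift the staining.

Both arms share the same puromycin selection history and handling, and splitting to equal density keeps either from overgrowing. The western should show a strong fall in CK1α relative to β-actin with IPTG, while the cultures expand at similar rates.

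On day 13, staining should therefore look essentially the same with and without IPTG. Most cells, roughly 85–95% in a healthy culture, will be negative for both stains. Small annexin V-only and double-positive populations will reflect ordinary background death, with no consistent increase after knockdown across the three runs.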